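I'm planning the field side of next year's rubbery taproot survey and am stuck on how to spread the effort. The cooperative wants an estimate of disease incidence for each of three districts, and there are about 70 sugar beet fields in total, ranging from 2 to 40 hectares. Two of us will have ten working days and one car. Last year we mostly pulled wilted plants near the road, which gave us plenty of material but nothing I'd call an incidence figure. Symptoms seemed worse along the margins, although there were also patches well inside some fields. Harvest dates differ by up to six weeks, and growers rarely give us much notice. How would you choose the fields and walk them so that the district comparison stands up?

I'd survey eight randomly chosen fields per district and score plants at predetermined points. Three fields a day takes eight days, leaving two for rain and early harvests. Variation between fields will dominate, so extra fields help more than extra plants.

1. List all fields by district and draw them with probability proportional to area, with ordered reserves. If a field comes up twice, count it twice. The simple mean of field incidences then estimates incidence across the district's beet area.

2. Survey within about two weeks, as late as possible before the first lifting. Rotate districts daily, because symptoms increase with time. Ring growers weekly and move threatened fields forward, since replacing harvested ones could bias the result if diseased crops are lifted first.

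3. Divide each field into a margin, say the outer 10 m, and an interior. Preload GPS points from a random start, with five spaced around the whole perimeter and ten on a grid across the interior. Weight the two incidences by their actual areas, so that margins don't inflate the figure.

4. Score 20 consecutive plants at each point, giving 300 per field. Record healthy, wilted, dead and missing plants separately, and check suspect roots for rubberiness. Note patches between points, but leave them out of the count. Score the first field together to agree on criteria.

5. Take about five symptomatic and two healthy-looking roots per field for PCR, because drought and root rots also cause wilting. Report the result as symptomatic incidence, alongside the proportion confirmed.

6. Calculate confidence intervals with fields as the replicates. Eight per district will show only large differences, so warn the cooperative now.

Time a practice walk in a large field beforehand. If it runs well over two hours, use fewer interior points before dropping any fields. If it is much quicker, go to ten fields per district.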